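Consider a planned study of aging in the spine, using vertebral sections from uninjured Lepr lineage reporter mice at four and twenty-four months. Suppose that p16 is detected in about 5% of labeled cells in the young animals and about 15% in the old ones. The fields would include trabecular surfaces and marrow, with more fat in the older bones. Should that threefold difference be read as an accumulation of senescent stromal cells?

The answer follows from what enters the count. A heritable reporter labels descendants whatever they have become, so the Lepr lineage includes stroma, adipocytes and bone cells.

Let s, a and b be their shares of the labeled cells, summing to one. Let Fs, Fa and Fb be the p16-positive fractions within each type. Each type contributes its share multiplied by its positive fraction, giving

F = s × Fs + a × Fa + b × Fb.

The study measures F, while its question concerns Fs. To see the gap, imagine that stroma and bone cells stay at 5% in old mice. If adipocytes made up a fifth of the labeled cells and 55% of them were positive, F would be 0.8 × 0.05 + 0.2 × 0.55 = 0.15. Yet F would also be 0.15 if every type rose to 15%. The same reading fits both unchanged and tripled stromal staining.

Signal lying mainly in adipocytes is known from young adult mouse femurs after repeated mechanical injury. In aging vertebrae it is only a risk, so the terms have to be measured.

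1. Co-stain sections from both ages for p16, perilipin and LepR, with a nuclear stain.
2. Classify labeled, perilipin-positive cells as adipocytes. Record osteoblasts on bone surfaces and cells embedded in bone separately. Classify the remaining labeled, perilipin-negative, LepR-positive cells as stroma. Try z-stacks for doubtful nuclei.
3. For every mouse, calculate each type's share and its p16-positive fraction.
4. Recalculate the overall fraction with adipocytes removed from both numerator and denominator, which gives (F − a × Fa)/(1 − a). If the age difference disappears, it is adipocyte-associated.
5. Compare Fs directly between ages, because the remainder in step 4 still includes bone cells. Report each type that contributes.

For now, read the threefold difference as increased p16 in the lineage, with its source open. Conclude that senescent stroma accumulates only if Fs rises and an arrest or DNA damage marker agrees.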